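The questionnaire I've been reading about is meant to measure the illusion of having an extra hand, induced by stroking real and rubber hands together. Using a rubber hand from the wrong side lowers ownership but largely spares the doubled touch, so a combined score blunts the difference.

Another score measures how tightly neurons follow an alternating current, by averaging their firing times as directions on a clock face. A cell firing faithfully at both twelve and six scores near zero. Both methods lose an effect by merging parts that disagree.

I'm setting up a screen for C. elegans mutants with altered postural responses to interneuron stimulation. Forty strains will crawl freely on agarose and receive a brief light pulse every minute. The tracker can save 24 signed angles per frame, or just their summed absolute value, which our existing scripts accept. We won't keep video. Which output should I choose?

The smaller file does the merging before I can see whether the parts agree, and any disagreement will drag the effect towards zero. Undulation and turning are my two questionnaire items. Since they tend to change in opposite directions, they can also cancel like twelve and six. A responsive wild type and an unresponsive mutant might both look flat, and I'd lose the hit. My cancellation involves amplitudes, though, so a cleverer phase test is no dependable fix.

I'll save all the angles. One set of wild-type eigenworms, the principal components of posture, will serve for every strain. I'll rebuild undulation from the first two and assign everything else to turning. Then I'll total the absolute angles in each, and average them separately around the stimulation pulses that fall within forward runs.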